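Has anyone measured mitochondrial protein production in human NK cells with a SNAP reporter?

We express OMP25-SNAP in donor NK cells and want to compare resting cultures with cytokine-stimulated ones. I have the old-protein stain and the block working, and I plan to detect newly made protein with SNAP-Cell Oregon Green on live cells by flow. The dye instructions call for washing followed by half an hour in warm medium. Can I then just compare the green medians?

The usual warm rest lowers background, but it also gives autophagy time to remove labeled protein, so a culture with faster turnover can seem to synthesize less. This happens in activated mouse CD8+ T cells. That evidence does not establish it for NK cells, so run a time course first.

Stain both cultures with 5 µM dye for 30 minutes at 37°C. Wash cold two or three times (five minutes, 4°C) and measure a portion immediately from ice. It should clearly outshine tag-negative and freshly blocked cells. Otherwise, increase washing or decrease dye.

Put the remainder straight into warm medium containing vehicle or 20 nM bafilomycin A, and measure after 30, 60 and 120 minutes. For each division and old-label subset, subtract the time-matched tag-negative median to obtain S(t), then calculate S(t)/S(0).

If that ratio falls, use the immediate reading as your synthesis estimate. A late dim population that bafilomycin reduces indicates clearance. If the specific signal holds steady throughout both cultures, keep the supplier's washout.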